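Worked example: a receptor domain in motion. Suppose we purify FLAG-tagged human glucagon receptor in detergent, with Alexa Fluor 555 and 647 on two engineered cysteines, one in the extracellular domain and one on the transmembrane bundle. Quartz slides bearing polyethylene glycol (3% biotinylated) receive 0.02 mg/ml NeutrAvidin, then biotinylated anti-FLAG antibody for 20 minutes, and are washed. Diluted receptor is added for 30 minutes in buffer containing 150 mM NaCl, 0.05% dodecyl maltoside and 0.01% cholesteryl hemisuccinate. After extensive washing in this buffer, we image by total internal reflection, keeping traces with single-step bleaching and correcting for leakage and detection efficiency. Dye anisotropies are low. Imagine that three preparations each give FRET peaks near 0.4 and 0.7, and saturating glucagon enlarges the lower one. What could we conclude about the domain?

First we ask whether the peaks represent different distances within one receptor. Single-step bleaching selects molecules with one donor and one acceptor, making aggregates an unlikely source. Low anisotropies suggest that the dyes rotate fairly freely, so orientation is unlikely to explain the gap, and the corrections allow us to treat the values as transfer efficiencies.

Could tethering create the two populations? An antibody holding the tag might restrict the domain or shift its resting balance. However, the polyethylene glycol limits contact with the quartz, and the tether is the same with and without glucagon. To explain the result, it would have to produce two reproducible states whose proportions also respond to the receptor's own hormone. A modest effect on the exact proportions is possible, but would leave the ligand comparison intact. Detergent and cholesteryl hemisuccinate are also present throughout the washes, keeping the receptor soluble.

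Next we estimate the size of the change. Efficiency follows E = 1/[1 + (r/R₀)⁶], and R₀ for this pair is roughly 5.1 nm. An efficiency of 0.7 then corresponds to about 4.4 nm, and 0.4 to about 5.5 nm. These are rough distances between dyes on flexible linkers, so the difference is more useful than either absolute value.

Glucagon enlarges an existing peak, which means that it favours a separation the receptor already adopts without ligand. The histograms give the populations, while switching rates would come from transitions within individual traces.

We can conclude that, in detergent, the extracellular domain occupies at least two conformations relative to the transmembrane bundle. Glucagon shifts the balance toward the one with the labelled sites roughly 1 nm farther apart, consistent with the domain opening to accommodate the peptide.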